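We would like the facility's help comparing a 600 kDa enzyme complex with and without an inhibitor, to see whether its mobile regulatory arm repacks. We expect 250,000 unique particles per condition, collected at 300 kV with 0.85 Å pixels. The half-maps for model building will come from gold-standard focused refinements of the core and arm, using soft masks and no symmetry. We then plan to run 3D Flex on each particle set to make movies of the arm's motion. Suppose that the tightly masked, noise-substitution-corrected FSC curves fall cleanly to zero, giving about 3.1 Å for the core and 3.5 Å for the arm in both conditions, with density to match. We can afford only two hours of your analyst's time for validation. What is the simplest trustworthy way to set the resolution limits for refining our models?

What would I ordinarily use? I would take the corrected half-map FSC at 0.143 for each focused refinement, unless something here undermines those values.

Could the tight masks have inflated them? Masks can introduce correlation between half-maps, but noise substitution corrects for that. The corrected curves also fall cleanly to zero, and the density matches the stated resolutions, so I see no reason to spend the session remaking masks.

Could focusing on a small, mobile arm have fitted noise? It could within each half, but gold-standard refinement keeps that noise from being shared. The particles are unique and no symmetry is used, so neither duplicates nor symmetry-expanded copies should link the halves.

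Does 3D Flex compromise that independence? I would be more cautious if the models were being built into its reconstructions, because those rely on a learned deformation model shared between halves. Here it comes afterward and only supplies movies, leaving the half-maps used for modeling untouched.

Is one number per region too crude? The arm's edges may be less well resolved than its center, but the refinement limit only specifies the finest data included, and atomic B factors accommodate ordinary local variation. The main difference, between core and arm, is already handled by separate maps.

Could the limits create an apparent inhibitor effect? Unequal resolution can make similar structures look different, but each region reaches the same resolution in both conditions. A substantial repacking should be interpretable at 3.5 Å, although I would not expect every small side-chain shift to be.

What would I do with the analyst's time? I would have them read the 0.143 crossings from the existing corrected curves and refine each model against its corresponding focused map to that limit, about 3.1 Å for the core and 3.5 Å for the arm in both conditions. Given the results you describe, I am highly confident that this standard procedure is sufficient, and setting the limits should take well under two hours.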